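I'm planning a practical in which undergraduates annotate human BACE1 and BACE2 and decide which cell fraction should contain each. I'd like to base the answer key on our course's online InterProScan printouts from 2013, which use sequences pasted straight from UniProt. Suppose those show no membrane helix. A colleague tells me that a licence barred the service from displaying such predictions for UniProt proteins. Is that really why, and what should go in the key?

Licensing is a possible explanation, but it has not been shown, so don't teach it as fact. What is known from working with BACE proteases is the trigger. The online service of that period dropped terminal transmembrane helices from sequences that exactly matched a UniProt entry, and changing one residue brought them back. You can correct the key without knowing the cause.

Run both original sequences through TMHMM and SignalP directly, and hand out those results with the domain annotations. Alternatively, make a working copy of each with one conservative substitution, away from the ends and from hydrophobic stretches, and submit that to InterProScan. Note the change on the handout and use the originals for every other question.

Have the students interpret each segment by its position. One at the N-terminus may be a signal peptide, while one after the catalytic domain, near residues 458–478 in BACE1, supports anchoring. Build the key from the fresh predictions, and place both full-length proteases in the membrane fraction.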